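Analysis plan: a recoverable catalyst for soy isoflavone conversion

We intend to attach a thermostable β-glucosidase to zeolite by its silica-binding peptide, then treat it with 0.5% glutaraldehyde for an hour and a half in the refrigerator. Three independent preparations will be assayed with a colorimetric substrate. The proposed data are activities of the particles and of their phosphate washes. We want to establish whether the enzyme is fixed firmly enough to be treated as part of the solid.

The telling detail is dilute glutaraldehyde in a short, cold treatment. That combination leaves about half of this enzyme removable by betaine, yet the proposed washes would look clean because the peptide alone withstands them. We will therefore use 10%, which stops detectable elution, and make betaine-released activity the primary outcome.

Each preparation will contain about 20 µg of enzyme on 5 mg of zeolite, washed in 50 mM phosphate at pH 6. It will rotate in 100 µL of 10% (v/v) glutaraldehyde for 1.5 hours at 4 °C, followed by three 500 µL buffer washes.

Aliquots and matched uncrosslinked controls will receive three five-minute rounds of 100 µL of 1 M betaine, pH 6, at room temperature. We will report particle activity and summed eluate activity, each divided by the activity before the challenge.

If a control fails to elute, we will repeat the challenge with fresh betaine. If the control elutes, we will reject any crosslinked preparation with active eluates and advance those that retain their activity without detectable release.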